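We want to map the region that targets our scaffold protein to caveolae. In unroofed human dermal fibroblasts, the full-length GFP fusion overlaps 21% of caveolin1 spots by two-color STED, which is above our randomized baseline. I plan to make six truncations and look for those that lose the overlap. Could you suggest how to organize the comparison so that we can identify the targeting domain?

Your starting overlap is only about a fifth, and it was measured without a clathrin channel. A subset partner can give that value, but so can a protein on the clathrin coats that often flank caveolae. Randomization removes that proximity, and a uniform membrane control misses it. Your truncations could therefore map a clathrin-targeting domain, so establish the full-length location before cloning.

1. Keep unroofing, using a 19-gauge needle to deliver 2% paraformaldehyde onto cells in 70 mM KCl, 30 mM HEPES (pH 7.4), 3 mM EGTA and 5 mM MgCl2. Follow with 4% paraformaldehyde.
2. Put three labels on the same membranes. Combine mouse anti-clathrin heavy chain and Alexa488 (592 nm depletion) with rabbit anti-caveolin1 and Alexa594, plus Atto647N anti-GFP nanobody (both 775 nm).
3. Set your scoring with separate cavin1 and dynamin2 samples, representing caveolar and clathrin-associated proteins.
4. Mark each caveola as occupied if scaffold exceeds background within about 75 nm of its center. Record signal on coats and their rims too.
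5. Make the key comparison, which is the occupied fraction among caveolae beside clathrin versus isolated ones. Separate them at 100–150 nm from the coat boundary. This rule lacks validation, so test neighboring values.
6. Compare scaffold and caveolin1 radial profiles in an average of about 100 aligned caveolae, and examine individual ones for signal that the average dilutes.
7. Proceed if the scaffold follows caveolae, including isolated ones, above both chance and dynamin2. Check that antibodies to the endogenous scaffold agree. If overlap requires nearby clathrin, targeting is unproven, and correlative platinum replica electron microscopy should come next.

Then put every truncation through the same three-color analysis, using loss from isolated caveolae as your readout. A fall in total overlap might only reflect loss from clathrin. Even a negative fragment could still bind briefly, sparsely or too weakly to survive unroofing.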